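Does a dim stain mean that little is there? HIV-1 capsids in the nucleus stain weakly because a host protein, CPSF6, wraps them and excludes antibodies. In HeLa-derived cells, displacing it with a drug brings the signal back. Brightness reflects how approachable a target is, as well as how plentiful.

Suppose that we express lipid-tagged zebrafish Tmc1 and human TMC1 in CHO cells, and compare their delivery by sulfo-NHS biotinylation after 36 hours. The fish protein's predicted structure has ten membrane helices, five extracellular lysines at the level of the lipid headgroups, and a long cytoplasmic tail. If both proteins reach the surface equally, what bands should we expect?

Two different targets are being counted through one type of attachment point, so whichever presents it less freely will seem rarer.

| Role | Capsid | Channel |
|---|---|---|
| Probe | Antibody | Sulfo-NHS biotin |
| Site | Capsid surface | Outer lysines |
| Obstacle | CPSF6 | Possibly the membrane |
| False reading | Capsid lost | Delivery poor |

The fish band may well be weaker. That is only a suspicion, and here we have no established way to lift the obstacle.

Biotinylation can largely miss a surface protein. It misses mouse TMC1, probably through inaccessible lysines, yet detects human TMC1, so neither predicts the fish result. Test whether a version of the fish construct independently known to reach the surface labels well above an ER-retained version. If it doesn't, quantify confocal overlap between an mCherry fusion and the membrane marker EGFP-CAAX, keeping thresholding rules constant. Then confirm by blotting isolated plasma membranes, normalizing to Na/K-ATPase and comparing against the retained control.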